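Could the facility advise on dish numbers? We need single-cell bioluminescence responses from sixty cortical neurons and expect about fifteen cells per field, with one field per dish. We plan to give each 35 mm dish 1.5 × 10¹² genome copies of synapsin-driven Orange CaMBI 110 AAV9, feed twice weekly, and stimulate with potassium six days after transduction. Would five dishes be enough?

Your arithmetic treats every heavily loaded cell as a usable one. When molecules tend to associate, though, a greater supply can mean more clusters and a smaller readout. Binding assays meet this with detergent-like compounds: a dye displaced from bacterial lipids brightens at low doses, then fades at high ones, probably because it gets caught in mixed clusters.

Your equivalent of the high dose is six days of expression. Seventy-five visible neurons could yield only a few responders, and averaging them all would understate the calcium response. Extra dishes of the same age would share the defect.

Orange CaMBI 110 forms puncta when overexpressed, and although the affected neurons remain fluorescent, they hardly luminesce and fail to respond. At your dose, expect day 4 to be usable and aggregation to be extensive by day 5, though this rests on qualitative observations. Rebook for day 4, and first follow a pilot dish at high magnification from day 3. Divide sixty by the number of diffuse cells per field to get your minimum dish count. For a backup, transduce another set later, so that it too is imaged on its fourth day.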